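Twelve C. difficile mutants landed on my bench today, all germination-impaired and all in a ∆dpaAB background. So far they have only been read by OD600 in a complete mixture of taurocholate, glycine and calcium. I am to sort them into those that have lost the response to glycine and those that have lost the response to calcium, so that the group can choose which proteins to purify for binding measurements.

The sorting rests on my glycine-only wells. It is tempting to add EGTA to guarantee that they are calcium-free, but germination seems to need a micromolar trace, far below signaling levels. Chelation could silence even the parent. I would then conclude that glycine sensing requires a calcium signal and send people after the wrong proteins.

So those wells get ordinary buffer, 0.2% taurocholate and 50 mM glycine, with no calcium added and none removed. Beside them I will run taurocholate with millimolar CaCl2, and the complete mixture. The parent may lose only a tenth or so of its OD in an hour on glycine, so I need a ∆cspC settling control and pro-SleC blots before scoring any negatives.

I will check the trace requirement separately in the parent, using 0–50 µM EGTA with fine steps from 2 to 10. At the first dose that mostly blocks germination, I will compare untreated wells with EGTA, matched CaCl2, and both. If calcium rescues without stimulating alone, that fits a cofactor role. It identifies no target, though, so it will not determine our purification list.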